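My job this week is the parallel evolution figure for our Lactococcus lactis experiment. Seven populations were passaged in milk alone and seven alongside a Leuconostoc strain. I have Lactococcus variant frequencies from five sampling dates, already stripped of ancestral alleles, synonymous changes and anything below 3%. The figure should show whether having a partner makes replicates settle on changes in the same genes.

The natural first move is to pool every gene hit in each population and score pairs by intersection over union. But a variant that reaches 12% once and vanishes would count as much as a sweep. Unshared blips only enlarge the union, so whichever treatment has more will look less parallel. They clear my 3% cutoff, and subtracting the tiny chance overlap would barely move the score.

I therefore need two panels, one using everything and one using mutations seen on at least two dates in the same population. I'll count dates before merging into genes, so that two unrelated blips cannot pass as persistence. For each panel, I'll take the difference in mean within-treatment similarity and test it by shuffling whole populations between treatments.

I'll also check blip-only gene counts against treatment, depth and batch. If the lower-scoring group has more and filtering closes the gap, blips probably caused it. A remaining gap needs some further explanation. My claim will rest on the second panel, though five dates could miss real adaptation. I'll also try adding back abundant mutations that first appear on the last date.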